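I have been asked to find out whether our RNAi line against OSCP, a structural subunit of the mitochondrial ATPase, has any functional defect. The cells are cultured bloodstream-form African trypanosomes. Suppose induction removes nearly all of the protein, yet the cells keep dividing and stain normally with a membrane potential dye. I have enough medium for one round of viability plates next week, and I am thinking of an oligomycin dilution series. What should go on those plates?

Above all, I should titrate carboxyatractyloside, the ADP/ATP carrier inhibitor, on induced and uninduced cells, then divide the uninduced IC50 by the induced one. Strong knockdowns like this shift tenfold or more, whereas oligomycin gives only about twofold, which I could easily overlook. Normal growth and staining hide the defect. Carrier protein also falls by about half, and if that is what enlarges the shift, my plates would partly be reporting on the carrier. I will order carboxyatractyloside and claim ATPase loss only once blue native blots show fewer complexes.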